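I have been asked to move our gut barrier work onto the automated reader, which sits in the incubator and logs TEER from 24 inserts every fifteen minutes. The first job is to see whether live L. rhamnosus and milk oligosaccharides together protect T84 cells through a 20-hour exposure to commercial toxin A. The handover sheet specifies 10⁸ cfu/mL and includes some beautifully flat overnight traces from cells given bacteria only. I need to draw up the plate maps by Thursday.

The usual move would be to keep the heaviest dose that gives a flat trace, but excess bacteria may lower resistance only once toxin is present. Frequent readings do not fix that. The bacteria still have all night to grow, and synergy can peak around 10⁵ cfu/mL and be gone above 10⁷. I could record very precise traces of a false negative.

So my maps must be built around an inoculum series under challenge.

First I will adjust this toxin lot to leave roughly 20% of starting TEER, and pick an oligosaccharide level that gives less than 10% protection by itself. I will wash the bacteria free of MRS, because the broth protects on its own.

Six inocula, tenfold from 10³ to 10⁸ cfu/mL, with and without sugars, take twelve positions. Every plate also needs toxin alone, sugars with toxin, and 20% MRS with toxin as the reference. I will replicate across plates. After baseline readings, treatments go straight onto the cells, with no membrane between them, two hours ahead of toxin.

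From each trace I will take R, the 20-hour value over baseline, and compute protection as 100 × (R_test − R_toxin)/(R_reference − R_toxin). I want the inoculum with the largest surplus of combined protection over the two separate effects added together. If that is an end dose, I will widen the range. Either way I will repeat it independently, since 10⁵ comes from limited work with one strain and cell line.

At takedown I need colony counts, pH and cell viability. The repeat will include pH-matched lactic acid medium, killed bacteria with sugars, and live bacteria with lactose.

I must also warn whoever checks the incubator that yellow medium is no reason to stop. Working cultures can approach pH 5, and adding buffer could interfere.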